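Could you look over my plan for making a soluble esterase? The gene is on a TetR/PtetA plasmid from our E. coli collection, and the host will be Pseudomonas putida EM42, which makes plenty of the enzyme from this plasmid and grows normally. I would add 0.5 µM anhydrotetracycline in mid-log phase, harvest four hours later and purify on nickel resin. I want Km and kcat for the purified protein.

Your plan is sound. Moving Tet plasmids becomes a concern when you need silence before induction, because a cassette regulated in E. coli can be almost permanently on in P. putida. Other designs switch properly, and labs get different results, so a timed experiment would require testing your exact plasmid in your strain with and without inducer.

You are measuring purified protein, however, and its kinetic constants do not depend on when synthesis began. Induce and purify as planned, measure the enzyme concentration, and fit initial rates against substrate concentration.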